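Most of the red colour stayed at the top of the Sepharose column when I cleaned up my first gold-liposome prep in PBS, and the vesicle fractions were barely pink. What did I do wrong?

Most likely the gold aggregated in the PBS and the clumps lodged at the top of the bed. Assuming it was citrate-stabilized, it can't tolerate that much salt unless well coated. It may also have bound poorly to the vesicles, leaving bare gold to stick to the resin, or bridged them into clusters too big to pass.

Before running another column, try these checks:

- Mix a little starting gold with PBS. If it turns purple or grey, switch both prep and column to 5 to 10 mM HEPES, using sucrose if you need to balance osmolarity. If PBS is essential, use PEG-coated gold.
- If it stays red, run gold alone through a little resin. If it sticks, pre-run plain liposomes to block the surface, which also improves lipid recovery.
- Check the fractions for lipid by turbidity or assay. Poor recovery suggests trapped clusters, so lower the gold-to-lipid ratio. Good recovery means the gold was mostly unattached, so add 1 to 5 mol% thiol lipid for surface binding. Many thiol lipids are anionic and can repel citrate gold in low salt before it bonds, so if the vesicles' zeta potential is negative, include enough cationic DOTAP to make it positive, starting around 25% by mass.

If you were encapsulating the gold passively, pale fractions are normal, because very little gets trapped. Start with more concentrated PEG-coated gold and more lipid.

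Replace the stained resin before the next run. If losses continue, a sucrose density gradient avoids the column altogether.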